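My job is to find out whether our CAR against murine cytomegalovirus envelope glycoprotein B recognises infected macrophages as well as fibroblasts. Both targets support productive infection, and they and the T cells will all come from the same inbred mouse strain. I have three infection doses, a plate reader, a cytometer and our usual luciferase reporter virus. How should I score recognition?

Alloreactivity would be most people's first concern, but the shared strain removes it.

What bothers me is that the antigen will exist in two physical forms. A readout that accepts both will overstate whichever I name it after. Pelleting assays for non-infectious virus-like particles have this weakness: an assembly-defective protein can still give a strong band, probably by sedimenting on membrane fragments.

Cytokine would be my band, with free virions supplying the unwanted part, since they can fire a glycoprotein B CAR unaided. I could call macrophages well recognised merely because they release plenty of virus.

So a cytokine dose response won't establish recognition. I'll measure the virion response in target-free wells, using 50,000 T cells with zero and 0.5–8 infectious units of purified virus per cell for 24 hours, beside irrelevant-CAR controls. For the actual score, I'll stain each target unpermeabilised, then divide supernatant luciferase after six hours of coculture by that from infected wells without T cells. I'll claim recognition where surface antigen accompanies a ratio above the non-transduced control.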